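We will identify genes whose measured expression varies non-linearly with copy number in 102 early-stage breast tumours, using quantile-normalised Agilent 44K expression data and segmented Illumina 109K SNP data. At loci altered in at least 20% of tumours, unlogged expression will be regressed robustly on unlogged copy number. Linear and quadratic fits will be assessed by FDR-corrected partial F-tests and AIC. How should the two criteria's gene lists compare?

Your two criteria are judging the same extra parameter, so their relationship is largely predictable. AIC prefers the quadratic when twice the gain in log-likelihood exceeds 2. With 102 tumours, that corresponds to a partial F of about 2, or an unadjusted p of roughly 0.16. An FDR threshold of 5% requires a p no greater than 0.05, and usually far smaller. Even if every relationship were linear, AIC would choose the quadratic for roughly one gene in six.

Robust fitting could disturb this correspondence if the two criteria used different weights or scale estimates. Calculate both from the same loss function and a common scale, using the robust forms of the statistics. Any remaining discrepancies should be few, given how far apart the thresholds are.

Array behaviour could also produce curvature. A simple difference in dynamic range only changes the slope, but saturation or compression at high copy number can bend the relationship, particularly at strong amplifications. That matters if you later claim non-linear biological regulation. Your stated aim concerns measured expression, however, and both criteria see the same curvature, so it would not reverse the comparison.

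You should expect AIC to give a substantially longer list, with the FDR-corrected F-test list contained entirely or almost entirely within it. The shared genes will have the strongest curvature relative to noise, while the AIC-only genes will mix weak real curvature with chance improvements in fit. Use the FDR list for your main claims and treat the remainder as exploratory. Their overlap is not independent confirmation, because they are essentially two thresholds on the same evidence. If many genes pass FDR but fail AIC, check how the robust statistics were calculated.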